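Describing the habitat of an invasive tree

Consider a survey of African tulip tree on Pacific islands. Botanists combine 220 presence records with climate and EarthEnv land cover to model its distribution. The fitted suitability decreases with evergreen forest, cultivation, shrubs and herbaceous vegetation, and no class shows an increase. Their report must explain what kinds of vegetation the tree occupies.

Most analysts would read the scores as percentage cover and conclude that the tree occupies edges. However, the scores also record agreement among source maps, and disputed pixels score highly in nothing.

Before interpreting the curves, map each pixel's greatest score across all land classes, modelled or not, omitting open water. Compare this map with suitability, and its values at presences with those at background points. If favourable sites have relatively low maxima, report an association with uncertain land cover and withhold claims of avoidance or edge preference.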